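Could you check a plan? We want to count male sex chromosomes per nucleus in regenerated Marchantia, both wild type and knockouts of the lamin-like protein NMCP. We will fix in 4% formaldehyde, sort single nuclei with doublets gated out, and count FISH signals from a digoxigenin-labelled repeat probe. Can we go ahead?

Stuck-together nuclei would be the usual concern, but your gate deals with those. Mine is that you are counting by binding, after locking two different structures in place. Sites held shut go uncounted, and one structure may hide more than the other. On blots, protein complexes that resist detergent can conceal their modifications from antibodies until the subunits are separated.

Crosslinks may conceal your repeat too. Whatever the mechanism, fixation that works in wild type can eliminate its signal in this knockout, so you could report chromosome loss that never occurred.

Start both genotypes at 0.1% formaldehyde instead, or 125 µL of 16% stock per 20 mL. This recovers the mutant signal, although it looks diffuse. Pilot 0.3% and 1% as well, choosing one level with intact nuclei and comparably high detection. Even in wild type, one chromosome can give several spots with this repeat, so before calling any loss or gain, count labelled chromosomes on spreads fixed in 3:1 ethanol and acetic acid.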